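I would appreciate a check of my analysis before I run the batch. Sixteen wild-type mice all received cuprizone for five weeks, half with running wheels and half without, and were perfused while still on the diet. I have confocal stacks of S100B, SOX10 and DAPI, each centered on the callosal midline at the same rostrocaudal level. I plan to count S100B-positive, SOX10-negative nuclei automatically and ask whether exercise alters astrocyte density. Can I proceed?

Your stacks all lie at the midline of a demyelinating corpus callosum, where S100B labels nearly every GFAP-positive astrocyte. The marker becomes a poor choice in the lateral callosum, where about a third of astrocytes can lack it and shifts in that share can distort a comparison. You have no lateral fields, so go ahead with the stain you have.

Segment the DAPI nuclei in three dimensions and measure S100B and SOX10 within each. Because S100B fills the nucleus and soma, a nuclear mask works well. Keep the SOX10 exclusion, since some oligodendroglia also carry S100B. Set your thresholds with the housing labels hidden, apply one rule for nuclei touching stack borders, and compare the output with blinded hand counts from a few stacks in each group.

Divide the accepted cells by the callosal volume sampled, then calculate one density per mouse. Compare runners with sedentary animals, accounting for cage if they shared housing. Describe the outcome as the density of S100B-positive, SOX10-negative astrocytes at the callosal midline.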